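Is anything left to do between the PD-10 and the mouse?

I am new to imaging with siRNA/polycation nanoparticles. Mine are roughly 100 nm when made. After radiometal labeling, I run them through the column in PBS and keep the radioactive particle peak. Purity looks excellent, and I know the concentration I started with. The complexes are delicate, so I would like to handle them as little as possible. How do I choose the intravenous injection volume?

Run the pool through a sterile 0.22 µm PVDF syringe filter first, then choose the volume from what you recover. The column step can turn some of your complexes into aggregates around a micron across, even with excellent purity. Injecting those risks a misleading lung signal.

Filtering is gentler than you might expect, typically leaving about four fifths of the material. Overall dilution matters more for dosing, as you can end up twenty times below your starting concentration. Measure the filtrate against standards made from your particles, count an aliquot, and use volume = dose per kilogram × body mass ÷ filtrate concentration. Check that this gives enough activity within your allowed volume.

Try it with cold metal beforehand, sizing at each stage. You want a lone final peak with polydispersity below about 0.3, and a gel where siRNA is released only by heparin. That check matters because the advice comes from one particle system, with the lung benefit inferred. If labeling takes your main peak near 200 nm, this filter will not suit, so try less chelator.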